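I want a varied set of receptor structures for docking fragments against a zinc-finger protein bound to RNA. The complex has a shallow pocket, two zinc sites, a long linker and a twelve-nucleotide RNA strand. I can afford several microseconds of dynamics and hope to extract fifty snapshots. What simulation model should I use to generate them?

Best answer: You will be selecting for variety, and a deteriorating structure supplies plenty of that. Wherever simulated solvent competes too well with internal contacts, weakly held regions may open. Here a displaced linker or emptied zinc site could create a convincing cavity, and you would choose fragments for a pocket that doesn't exist.

In particular, polarizable O3P with ff19SB/OL3 can disorganize loops, termini and metal sites within hundreds of nanoseconds, probably for that reason. Use fixed-charge water, and bond or restrain both zincs, which can escape even in OPC. Run about four 500 ns replicas each of ff19SB/OL3 in OPC and ff14SB/OL3 in SPC/E. Track interface contacts and any RNA tertiary contacts throughout, as OPC can lose an interface in longer runs. Inspect each unusual snapshot for damage before docking. If the intact ones are too alike, try enhanced sampling with fixed charges.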